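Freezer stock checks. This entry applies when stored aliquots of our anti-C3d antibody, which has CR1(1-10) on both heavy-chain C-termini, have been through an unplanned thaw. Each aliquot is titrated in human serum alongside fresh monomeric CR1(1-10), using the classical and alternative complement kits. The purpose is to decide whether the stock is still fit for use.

1. Divide the monomer's molar IC50 by the aliquot's, separately for each kit, because the pathways reward paired CR1 units differently.

2. Expect about 6 to 12 in the alternative kit, because linked units probably bind clustered C3b together. Expect about two in the classical kit, where they simply add.

3. Hold back stock scoring 1 to 3 in the alternative kit and check for clipping, even if its classical result is normal. Counting domains would pass it, although it has apparently lost the benefit of bivalency.

4. Compare with unthawed aliquots, because these ranges are only guides.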